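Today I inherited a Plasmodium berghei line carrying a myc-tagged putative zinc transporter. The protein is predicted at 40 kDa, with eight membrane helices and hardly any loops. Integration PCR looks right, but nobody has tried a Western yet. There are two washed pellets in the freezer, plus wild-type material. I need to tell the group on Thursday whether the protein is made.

My main risk is reporting a negative that I created in the tube. I would normally use 37°C for a transporter, yet a protein this hydrophobic can vanish even then, with the loading control looking perfect. So my first gel needs a lane that was never warmed.

I'll digest one pellet with DNase I to cut viscosity, then add one volume of room-temperature 2× Laemmli buffer (final 2% SDS, 5% β-mercaptoethanol). Half will sit on my bench and half at 37°C, for about 45 minutes. Wild type gets identical handling. If there is only enough for one lane, it stays on the bench.

I'll compare equal loads, expose long, and keep whichever condition shows the cleanest myc-specific band. There is too little evidence to assume cooler always wins. A band near 30–32 kDa could be intact protein. One at double size gets a separate 80–85°C aliquot, where its loss with the monomer surviving would suggest a dimer.

Only if the unwarmed lane is empty too will I pursue immunofluorescence, extraction, transfer, and construct and transcript checks.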